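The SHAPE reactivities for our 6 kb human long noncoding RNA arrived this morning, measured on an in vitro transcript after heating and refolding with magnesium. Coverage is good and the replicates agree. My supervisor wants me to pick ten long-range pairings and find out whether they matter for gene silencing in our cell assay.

Reactivities reflect whichever conformation dominates after refolding, so using them as restraints can conceal transient or protein-dependent pairings. Nudging the parameters may not help. I will therefore run full-length folds with and without the data, allowing any pairing distance. I'll take four shared helices, three SHAPE-only and three thermodynamics-only, ranking by pairing probability within each class. That split is sensible but untested. Above all, I must not discard the last three for having reactive strands or local partners. Compensatory rescue of silencing will be my test.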